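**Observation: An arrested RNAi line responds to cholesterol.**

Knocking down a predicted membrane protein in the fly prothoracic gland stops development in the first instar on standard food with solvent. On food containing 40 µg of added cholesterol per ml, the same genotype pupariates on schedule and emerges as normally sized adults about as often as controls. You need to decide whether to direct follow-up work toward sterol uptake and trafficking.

**Interpretation.** A supply defect is the appropriate working diagnosis. A response to cholesterol is ambiguous when larvae gain a single molt and stall as small second instars, because extra substrate can get that much from a pathway with many weakened enzymes. Such lines need each precursor compared with ecdysone at the third instar. Your animals become normal adults on time, so that concern does not apply. Cholesterol has already restored development completely, as it does in an npc1a knockdown.

**Action.** Proceed with the usual follow-up.

1. Confirm from the markers that the emerging adults carry both the driver and the hairpin, as you would for any rescue cross.
2. Tabulate pupariation time, adult emergence and body size for knockdown and control animals on both foods. Use the vial as the unit of replication.
3. Compare supplemented knockdowns with their solvent-fed siblings, and show the control genotype alongside them so that readers can see how complete the recovery is.
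4. Verify the gene assignment with a second, nonoverlapping hairpin or an RNAi-resistant transgene.
5. Examine sterol handling in dissected ring glands. Filipin staining shows the distribution of unesterified sterol, and an npc1a knockdown makes a useful reference. If you need third-instar glands from unsupplemented animals, hold off RNAi until the second instar with temperature-sensitive Gal80.

You do not need to obtain late intermediates before starting this work. They help to explain incomplete rescue, and here there is no remaining developmental deficit for them to correct.

**Reporting.** State that dietary cholesterol restores essentially normal development, consistent with impaired uptake or trafficking in the gland. Feeding alone does not tell you which of those two processes is affected, or whether the protein carries sterol itself. Leave those questions to the cell biology.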